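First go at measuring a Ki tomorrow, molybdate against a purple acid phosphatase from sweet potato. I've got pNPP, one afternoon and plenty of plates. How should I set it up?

Run a quick range-finder, then a grid of pNPP against molybdate, and fit everything together. Try 100 µL reactions in 100 mM sodium acetate, pH 5, with 0.1 mg/mL BSA at a steady room temperature. Stop after ten minutes with 100 µL of 0.5 M NaOH and read at 405 nm. Keep phosphate, EDTA and reducing agents out.

Spend the first hour finding an enzyme dilution that gives a linear time course and an A405 below about 1, then estimating Km with 0.05 to 10 mM pNPP. With substrate near Km, try tenfold steps of sodium molybdate from 1 nM to 100 µM. Expect potent inhibition, probably low micromolar or below.

For the grid, use pNPP at 0.25, 0.5, 1, 2, 4 and 8 times Km, and molybdate at 0, 0.25, 0.5, 1, 2 and 4 times your IC50. Duplicates plus no-enzyme blanks at each substrate level fill one plate. Preincubate for ten minutes, start with pNPP, and keep conversion under 10%.

Fit the untransformed rates globally, comparing competitive and mixed models. If the IC50 is within about tenfold of the enzyme concentration, dilute the enzyme or use the Morrison equation. Should time run short, half the IC50 measured at Km gives a provisional Ki, assuming competitive inhibition.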